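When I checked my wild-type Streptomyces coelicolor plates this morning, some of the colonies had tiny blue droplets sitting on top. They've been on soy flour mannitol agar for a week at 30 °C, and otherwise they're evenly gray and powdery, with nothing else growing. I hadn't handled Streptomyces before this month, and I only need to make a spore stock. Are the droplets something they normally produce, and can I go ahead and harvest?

Yes, the droplets are normal, and you can go ahead and harvest. S. coelicolor makes the blue pigment actinorhodin, which often colors the liquid that beads up on its water-repellent aerial surface. An evenly gray, powdery plate after a week on soy flour mannitol is just what you want, because the gray is the pigment of mature spores.

Add about 3 to 5 mL of sterile water to each plate and gently rub the surface with a sterile cotton swab or loop, without digging into the agar. The spores resist wetting at first, so work slowly to keep them from puffing away. Transfer the suspension to a tube, vortex hard for a minute or so to break up the chains, and pass it through sterile nonabsorbent cotton wool in a syringe to remove mycelium and agar.

Spin at about 2,000 to 3,000 × g for 10 minutes and remove the supernatant promptly, as the pellet can loosen. Any blue tint in the liquid is just pigment, and most of it leaves at this step. Resuspend in about 1 mL of sterile 20% glycerol per plate and freeze in a few aliquots. A working tube is fine at −20 °C, with the rest kept at −80 °C.

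For a titer, thaw one aliquot, plate tenfold dilutions out to about one in a hundred million, and count after three to four days at 30 °C. Those plates double as a routine purity check. Vortex the stock each time you use it, since the spores settle and clump.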